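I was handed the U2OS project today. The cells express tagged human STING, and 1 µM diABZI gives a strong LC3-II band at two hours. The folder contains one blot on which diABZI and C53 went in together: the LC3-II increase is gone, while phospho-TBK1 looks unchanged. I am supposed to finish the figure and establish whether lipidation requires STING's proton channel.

What else could remove that band? Most lipidation happens on vesicles that STING reaches after passing through the Golgi. C53 given with the agonist can strand STING in pre-Golgi puncta, where it still activates TBK1. I would get this same blot from failed transport, so all it shows is that lipidation and TBK1 signaling are separable. Pretreating won't help, since C53 alone makes similar puncta.

I need to let STING reach the Golgi before I block the pore.

First I'll fix cells at 0, 30, 60, 90 and 120 minutes after diABZI, ideally using a low-expressing clone for synchrony. I'll stain STING and GM130. TGN46 is unsuitable because it leaves the Golgi when STING is activated.

For each cell, I'll divide Golgi-overlapping STING intensity by total STING intensity. I want the time when that fraction peaks and LC3 puncta haven't appeared, probably around 60 minutes.

Then I'll stimulate with diABZI alone, add C53 at that peak, leave it on, and lyse two hours after stimulation. My controls will be agonist alone, C53 alone and both added together. I mustn't let the addition slip, because lipidation saturates by two hours and C53 won't reverse it.

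Parallel coverslips must show STING entering and leaving the Golgi despite delayed C53. That needs the confocal, as departing vesicles cluster beside the stacks. I'll also check channel block with lyso-pHluorin, whose bright puncta should appear at roughly 60–120 minutes with agonist and nearly vanish with C53.

If lipidation disappears too, while transport and phospho-TBK1 survive, I can say the result supports channel dependence. It remains pharmacological evidence, and C53 could have other effects. The trapping has been seen in few lines and reports from other labs are mixed, so I'll image the co-treated cells to see whether it happens in ours.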